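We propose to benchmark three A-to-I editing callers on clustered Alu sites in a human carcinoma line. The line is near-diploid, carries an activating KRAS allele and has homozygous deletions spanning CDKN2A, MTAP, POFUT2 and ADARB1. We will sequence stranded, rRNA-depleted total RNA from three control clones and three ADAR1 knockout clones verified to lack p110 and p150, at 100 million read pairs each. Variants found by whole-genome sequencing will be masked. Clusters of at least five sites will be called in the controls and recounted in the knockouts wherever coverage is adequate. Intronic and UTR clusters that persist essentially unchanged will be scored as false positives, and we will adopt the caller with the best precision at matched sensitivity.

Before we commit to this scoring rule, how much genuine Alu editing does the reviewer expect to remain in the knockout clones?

The scoring rule depends on whether any enzyme capable of editing Alu duplexes survives the knockout. Ordinarily the concern would be ADAR2, which is nuclear, shares some substrates with ADAR1 and could sustain real editing, particularly in introns, although results differ between laboratories on how much Alu editing it supports. A caller that detected those sites would be penalized for being right. In this line, however, ADARB1, the gene encoding ADAR2, is homozygously deleted. The knockouts also lack both p110 and p150, so a spared ADAR1 isoform is not a plausible source either.

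The remaining relatives are poor candidates. ADAR3 binds double-stranded RNA but is catalytically inactive, so even its upregulation should not restore editing. The ADAT enzymes recognize features of tRNA and would not be expected to produce clusters of five or more sites in intronic or UTR Alus. RNA edited before the knockout will have decayed or been diluted away during clonal expansion.

Losing ADAR1 can also provoke an interferon response and change which transcripts are abundant. That could make a cluster seem to vanish because its host transcript is no longer expressed, but the applicants recount only where coverage is adequate. Nor could interferon restore editing through its usual induction of p150, since the gene is disrupted. The KRAS allele and the other deletions offer no alternative route to adenosine deamination in these duplexes.

What should persist are mismatches that never depended on editing, chiefly reads misplaced among similar Alu copies and systematic sequencing errors. Genomic variants are largely removed by the masking, and stranded libraries distinguish A-to-G changes from their antisense counterparts. Any variant that escapes the mask and is called as editing is properly counted against the caller. Even a trace of residual activity would produce a steep fall in editing, whereas the rule penalizes only clusters that remain essentially unchanged.

I therefore expect effectively no genuine Alu editing in the knockout clones, and I am highly confident of that given the stated genotype. The scoring rule is sound in this line, and the applicants should proceed as proposed.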